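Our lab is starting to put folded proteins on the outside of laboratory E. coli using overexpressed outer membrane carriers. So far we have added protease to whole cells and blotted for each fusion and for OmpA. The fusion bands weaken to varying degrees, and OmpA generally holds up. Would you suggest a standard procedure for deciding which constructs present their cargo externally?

Measure a soluble periplasmic protein, such as SurA, in every sample in which you measure a fusion. Some constructs make the envelope permeable enough for protease to destroy around half of that marker with hardly any effect on OmpA. A fusion can thus be halved without ever leaving the periplasm. The damage varies by construct, so each needs its own baseline.

Divide each induced culture in two. Give one portion buffer and the other 100 µg/ml proteinase K for 30 minutes at 37 °C, then stop with PMSF. Express what survives as a fraction of the buffer control, calling the fusion F and the marker S.

Score a construct as exposed only when F lies below S by more than replicate scatter, and verify it by staining unpermeabilized cells alongside surface and periplasmic controls. Record similar values as "not demonstrated".

You can approximate the exposed share as 1 − F/S, although this is unvalidated and assumes equal loss of marker and internal fusion. When S is low, omit the number and repeat with less inducer.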